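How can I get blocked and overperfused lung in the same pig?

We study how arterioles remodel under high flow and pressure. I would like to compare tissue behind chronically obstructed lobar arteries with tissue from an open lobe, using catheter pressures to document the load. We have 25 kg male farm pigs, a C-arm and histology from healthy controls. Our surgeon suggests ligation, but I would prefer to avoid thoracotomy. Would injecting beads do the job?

Use long silk suture on its own. Beads end up in the peripheral vessels you want to examine and leave the lobar arteries open. Blood clot will not last, and short silk fragments with beads generally raise pressure only mildly. Strands of 15 cm make persistent central plugs, most likely by tangling, so you can skip ligation too.

Once you have animal approval, work as follows.

1. Lay out 30 sterile size 0 strands per procedure. Keep them the full 15 cm.
2. Keep the anesthetized pig on room air with normal carbon dioxide, so your pressures are comparable.
3. Put a long 6 Fr sheath into the target pulmonary artery. Substitute a Y-connector for the valve and pass a slim pressure catheter through it.
4. Drive in one strand at a time with a firm push from a 10 mL syringe of saline. You will typically use 15–30, with around 150 mL of fluid overall.
5. Do the left lung on day 0, the right on day 7 and the left on day 14. On day 7, confirm that the tip is past the right cranial lobe branch. That lobe becomes your overperfused sample.
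6. Finish when mean pulmonary pressure tops 40, 45 and 50 mmHg on those respective days. Break off earlier for a fall in cardiac output, mean systemic pressure below 60 mmHg or full angiographic occlusion.
7. On day 42, expect about 50 mmHg, compared with the low twenties in shams. Image and dissect the plugs, then look for arteriolar medial thickening in the spared lobe. A low pressure should first prompt a check of silk position.

Budget for some losses to acute right ventricular failure. Also, silk causes foreign-body inflammation, so be cautious about inflammatory findings in the obstructed lobes. The method has had little independent checking, so verify the histology in your first few animals.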